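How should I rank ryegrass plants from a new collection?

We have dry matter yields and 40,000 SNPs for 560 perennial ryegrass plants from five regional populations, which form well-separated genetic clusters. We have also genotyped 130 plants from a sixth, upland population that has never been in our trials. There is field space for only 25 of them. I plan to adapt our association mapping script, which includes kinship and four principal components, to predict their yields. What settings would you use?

Remove the principal components (PCs) and run genomic BLUP with only an intercept fixed.

Fixed PC slopes are not shrunk. If the upland plants vary along an axis that barely varies in training, a poorly estimated slope can scramble their order. Often little happens, but occasionally you lose several tenths of correlation. Substituting a population factor usually costs something too, typically several hundredths, because differences among populations help estimate the effects of alleles segregating in your upland plants.

1. Correct yields for blocks and trial environments, keeping the genetic differences among populations.
2. Compute the relationship matrix G from all 690 plants. Fit y = μ + u + e, with Var(u) = Gσ², by restricted maximum likelihood (REML).
3. Hold out each of the five measured populations in turn, and correlate predictions with yields inside it. Repeat with PCs and with a population factor. Compare mean accuracy and the worst loss, switching only for consistent gains. This is the essential check, since other labs have had mixed results. Random folds cannot replace it, because the models tend to tie whenever the predicted population also appears in training.
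4. Subtract the leading PCs' contribution from G and inspect the remaining relationships between upland and training plants. If few links survive, treat the ranking with extra caution.
5. If you suspect that marker effects differ by region, try multiplying the marker cross-product XX′ elementwise by a Matérn correlation of distances between plants' leading PC coordinates. Estimate scale and shape by REML from several starting values. Keep it only if fit improves strongly, such as by lowering BIC, and step 3 agrees. That rule is post hoc, and a marginally better fit can predict much worse.
6. Refit your chosen model to all 560 records and plant the 25 upland candidates with the highest predicted genetic values.

Keep the structure correction in your association tests, which still need it.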